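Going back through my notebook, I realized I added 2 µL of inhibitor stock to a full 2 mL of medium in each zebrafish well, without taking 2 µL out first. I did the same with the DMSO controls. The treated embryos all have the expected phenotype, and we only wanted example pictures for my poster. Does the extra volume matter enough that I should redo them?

No, there's no need to redo them. You had 2,002 µL instead of 2,000 µL, so the inhibitor was only 0.1% below the intended concentration, far less than the error in pipetting 2 µL. Adding stock straight to the full volume is normal practice for a 1:1,000 dilution, and your controls were handled identically.

Use the pictures and label them with the intended concentration, with 0.1% DMSO as the control.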